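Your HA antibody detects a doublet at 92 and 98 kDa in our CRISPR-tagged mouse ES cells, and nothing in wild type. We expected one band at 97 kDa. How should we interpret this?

Most likely both bands are your tagged protein, since wild type is blank. The 98 kDa band fits full length, and the 92 kDa band is probably a shorter isoform or cleavage product that retains the tag. With a C-terminal tag, a downstream start codon is a good candidate, so check the annotated transcripts for a form about 55 residues shorter.

Alternatively, the protein may run slightly fast, with the upper band being phosphorylated. Treat lysate prepared without phosphatase inhibitors or EDTA with lambda phosphatase for 30 minutes at 30°C, alongside a mock reaction. Collapse into the lower band confirms it. For a secreted or membrane protein, try PNGase F too.

On the same 6 or 7.5% gel, run cells lysed directly in hot SDS buffer. If the lower band disappears, it arose during extraction, and you should keep using hot lysis. Include two or three independent clones as well. A doublet unique to one suggests an altered allele, so sequence its locus and cDNA or choose another clone.

If it remains unclear, blot wild-type cells with an antibody to the native protein, or immunoprecipitate with HA and send both bands for mass spectrometry. A matching doublet in wild type means it is normal for this protein, and you can carry on, quantifying the bands separately and together.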